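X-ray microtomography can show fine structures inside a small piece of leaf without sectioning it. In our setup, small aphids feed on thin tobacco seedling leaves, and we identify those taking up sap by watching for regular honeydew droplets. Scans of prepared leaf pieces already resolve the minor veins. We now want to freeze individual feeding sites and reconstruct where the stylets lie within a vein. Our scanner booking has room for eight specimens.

Start from what a scan records, which is the position of the stylets after preparation. This represents feeding only if freezing left them where they were. The stylets are joined to the head, so a force that removes the unfrozen aphid can remove them too. Pouring nitrogen onto the insect promises the quickest cooling, but it also supplies that force.

We therefore need cooling without impact. A thin leaf lets heat pass quickly while deflecting liquid, so it belongs between the stream and the insect. Position the attached leaf with the aphid hanging from its lower face, confirm that droplets are still appearing, and pour on the upper face. Add powdered dry ice immediately to hold everything frozen for processing.

Next, let p be the fraction of attempts that retain stylets. Obtaining N specimens takes N/p attempts on average. Even with shielding, p is only about 1/3 to 1/2, so eight specimens call for at least 16 to 24 freezes, plus a margin for preparation losses.

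The support for shielding is practical experience on melon, without a measured comparison. Check retention and tissue preservation in your own leaves before the booking.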